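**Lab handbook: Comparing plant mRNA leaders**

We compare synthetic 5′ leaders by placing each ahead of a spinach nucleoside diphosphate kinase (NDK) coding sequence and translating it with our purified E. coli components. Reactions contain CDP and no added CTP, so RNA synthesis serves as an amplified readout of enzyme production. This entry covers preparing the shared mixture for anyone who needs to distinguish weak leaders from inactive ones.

1. **Leave both trigger factor and NDK in the freezer.** Withholding NDK alone is insufficient, because trigger factor can bring in enough host activity to hide weak expression. Repurifying it may not help, and translation does not depend on it.

2. **Take each remaining tagged protein through two affinity columns.** Wash stringently, initially with high salt and nonionic detergent, because even trace carryover adds background.

3. **Wash ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100.** They can carry NDK too. Pellet at 150,000 g for two hours at 4°C each time, then exchange into 30 mM KCl buffer to clear the wash.

4. **Screen stocks for ATP formation from 2.5 mM ADP and 1.25 mM CTP.** Run a CTP-free control to account for myokinase. The method comes from one lab's experience, and our batches may differ.

5. **Compare reactions with and without a proven NDK mRNA.** This establishes that the signal reports translation.

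6. **Retain some less purified mixture.** Cleanup can lower yield too far for gel quantification, even when the readout works.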